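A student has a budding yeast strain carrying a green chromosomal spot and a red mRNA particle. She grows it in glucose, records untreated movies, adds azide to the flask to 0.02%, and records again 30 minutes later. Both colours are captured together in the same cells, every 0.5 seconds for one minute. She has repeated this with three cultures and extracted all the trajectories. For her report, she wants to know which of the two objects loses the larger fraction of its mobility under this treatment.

Start with what generates a measured slowdown. A particle's effective diffusion coefficient K reflects both the particle and the state of its cell, including ATP, pH and crowding. Azide dose alone does not fix that state. Direct addition slows particles roughly twice as much as the same dose given after a sugar-free wash, possibly because it acidifies the cytosol more. A comparison between differently prepared samples would therefore mix the particle's response with the effect of delivery.

Here, both colours come from the same cells. The locus and the mRNA share one delivery and one exposure time, so delivery cannot account for a difference between them. The ordinary comparison of ratios is right.

For diffusion in the image plane, each axis contributes 2Kτ to the mean square displacement at lag τ. Localisation error adds an approximately constant offset b, giving

MSD(τ) ≈ 4Kτ + b.

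The slope is therefore 4K. Motion in cells is often subdiffusive, so K is an effective value that must be compared over the same lags. The calculation follows from this.

1. For each culture, colour and condition, calculate squared displacements at the first ten lags, from 0.5 to 5 seconds.
2. Average over trajectories to obtain the ensemble MSD.
3. Fit a straight line with a free intercept, and divide its slope by four.
4. For each colour, calculate S = 1 − K(treated)/K(untreated). The factor of four cancels, and the ratio allows for the objects' different starting mobilities.
5. Within each culture, calculate D = S(locus) − S(mRNA).
6. Report the three values of D, their mean and its confidence interval, treating cultures as the replicates.

A positive D whose interval excludes zero supports a larger fractional slowing of the locus. She needs no washed sample to answer her question. She should state that azide was added directly and describe the result as a response to that treatment, without assigning it to ATP loss.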